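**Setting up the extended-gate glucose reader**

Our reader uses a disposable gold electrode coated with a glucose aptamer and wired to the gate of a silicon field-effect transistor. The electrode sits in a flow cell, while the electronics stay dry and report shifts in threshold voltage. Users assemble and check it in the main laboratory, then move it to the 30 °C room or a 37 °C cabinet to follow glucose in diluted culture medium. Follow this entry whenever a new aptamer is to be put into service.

Glucose carries no charge, so this reader senses the movement of charged DNA when glucose binds. That movement depends on the aptamer's unbound conformation, which depends on temperature. An electrode that passes its bench check may therefore respond differently, oppositely or not at all in the cabinet, even while binding glucose. Rezeroing cannot restore the calibration.

1. **Plan a temperature series for every candidate.** Use 21, 25, 30, 35 and 37 °C, measured in the flow cell. The working temperatures matter most, because only they supply valid calibrations. Include candidates that looked inactive on the bench.
2. **Equilibrate in glucose-free medium at the working dilution.** Wait until the voltage is steady, so that thermal drift is not counted as binding.
3. **Introduce standards from low to high, for about 15 minutes each.** Collect triplicates and run a nonbinding strand to identify nonspecific shifts. Judge amplitudes on one electrode, as coatings vary.
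4. **Record whether each shift S is positive or negative.** Fit S = Smax·c/(K + c) separately at each temperature, with c the concentration, Smax the signed plateau and K the apparent dissociation constant. Do not borrow the direction from another kind of transistor, because it also depends on the readout.
5. **Accept either direction if it is reproducible and follows dose.** Retire an aptamer only when no usable temperature gives a response, since silence may occupy just a narrow window.
6. **Run well outside that window.** Below saturation, use c = K·S/(Smax − S) with that electrode's constants for the actual temperature and medium, then multiply by the dilution factor.
7. **Investigate surprises independently.** Nonfaradaic impedance can reveal accompanying capacitance changes, and titration calorimetry at several temperatures can detect silent binding. Signal size alone does not measure layer thickness.

Direct evidence of reversal is limited to cortisol aptamers on hydrogel organic transistors. It is plausible here on physical grounds, and steps 1 to 4 test for it.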